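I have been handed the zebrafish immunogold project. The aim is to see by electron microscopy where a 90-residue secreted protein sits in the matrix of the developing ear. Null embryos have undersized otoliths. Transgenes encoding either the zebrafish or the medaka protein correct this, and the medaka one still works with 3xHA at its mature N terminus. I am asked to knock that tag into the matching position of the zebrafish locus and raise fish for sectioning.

The usual route would be to copy the medaka design, breed the knock-in and accept gold over the matrix as validation, but I could spend two generations making a null allele that stains beautifully. The proteins do the same job, yet their termini may be packed or processed differently. A tag that one accommodates could destroy the other's activity without disturbing its delivery. Using the endogenous locus does nothing to prevent that.

First, I will check whether residues important for function lie near the insertion. That would make me more pessimistic, though their absence would prove little. I know of no reliable failure rate or safe level of similarity.

Second, and most important, I will try several designs as transgenes in the null before editing anything. I want the requested fusion, a single HA and a C-terminal tag. The tagged medaka fish keep their tanks, because all three might fail.

Third, I need enough independent insertions to distinguish bad luck from a bad protein. With p as the fraction of untagged lines that rescue, ln(0.05)/ln(1 − p), rounded up, gives a 95% chance of at least one success for an equally active fusion. If p is 0.6, I need four each.

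Fourth, I will measure otolith area against wild type, null and untagged rescue, and check secretion and size. Several lines exporting intact protein without benefit will rule out a design. Only a rescuing design earns a knock-in, which I will recheck in homozygotes.

Fifth, if nothing native works, I will section the fish carrying the medaka fusion and identify it as a surrogate in every legend.

Finally, I want evidence from untagged zebrafish protein. Even an antibody limited to denaturing blots will let me compare matrix and cellular fractions, provided I include compartment markers and a cytosolic control for ruptured cells.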